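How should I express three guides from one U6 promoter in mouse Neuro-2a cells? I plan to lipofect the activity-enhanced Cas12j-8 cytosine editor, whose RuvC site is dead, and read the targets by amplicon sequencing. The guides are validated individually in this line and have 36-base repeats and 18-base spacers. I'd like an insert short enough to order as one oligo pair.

Best answer: Be careful about how much you build to compensate for a disabled active site. What an enzyme requires is usually worked out in buffer, and a cell may reach the same end by means that the buffer never offered.

Cas12j needs RuvC to cut up its array in vitro, which makes tRNA separators look compulsory. Two would add about 140 bases and probably rule out your oligo pair. Yet in HEK293T cells your editor performs about equally with single guides and with three spacers separated by nothing but repeats. It reportedly remains efficient with the 3′ ribozyme removed. The evidence is limited and the mechanism unknown, so in mouse cells treat this as a possibility to check.

Order three consecutive repeat-spacer units and a terminator, with no tRNAs or ribozymes. That comes to 3 × (36 + 18) + 7, or 169 bases, before cloning ends. In Neuro-2a, run the array, each guide separately, and a pool of the three plasmids, using constant editor and total guide DNA. An array that equals the pool within replicate variation is finished. If it alone underperforms, try spacer order, a terminal repeat or a 3′ ribozyme before internal separators.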